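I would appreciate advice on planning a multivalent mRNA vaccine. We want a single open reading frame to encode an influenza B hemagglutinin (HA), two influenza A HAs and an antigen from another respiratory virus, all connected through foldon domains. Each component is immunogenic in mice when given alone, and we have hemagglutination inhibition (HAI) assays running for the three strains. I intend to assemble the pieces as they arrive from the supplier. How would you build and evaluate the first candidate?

Let the B component dictate the layout. Good performance alone does not show that it will tolerate an upstream partner, which can weaken HAI against B and sometimes against the next HA too. Surrounding it with foldons and generous spacers does not remove this risk.

Start with the signal peptide and B HA, follow with the two A HAs, and finish with the additional antigen. Use entire HA ectodomains. At each junction, put a foldon between glycine-rich linkers, making the following linker long. Repeating the foldon is acceptable.

Once you have confirmed secretion of intact protein, compare the candidate with separately encoded antigens in the same immunization. Assay every strain, take the candidate-minus-control difference in mean log2 HAI titer, and raise 2 to that power. Report this ratio with a confidence interval.

This default comes from sparse mouse data, so try your additional antigen at both ends if resources allow. Should fusing it reduce potency, deliver it on a second mRNA in the same formulation.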